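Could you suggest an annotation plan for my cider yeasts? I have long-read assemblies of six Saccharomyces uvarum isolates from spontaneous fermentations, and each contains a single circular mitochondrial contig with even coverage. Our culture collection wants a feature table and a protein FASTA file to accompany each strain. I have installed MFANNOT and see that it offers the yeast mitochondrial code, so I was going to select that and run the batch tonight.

Use one code to locate the genes and another to translate them. With the yeast setting, table 3, MFANNOT treats upstream AUA triplets as starts, giving many proteins false N-terminal extensions.

1. Run tonight's batch with `-g 4` to obtain coordinates. The stop codons are identical.
2. Discard the resulting proteins, because table 4 misreads your yeast's CUN and AUA codons.
3. Join the exons at those coordinates and translate them with table 3, recording that code in your feature tables.
4. Verify AUG starts and compare the N-termini with curated Saccharomyces proteins before sending the files.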